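A psychologist would naturally assume that someone choosing the less rewarding of two options is exploring. After rewards are swapped, however, that option is the old favourite, and habit raises the score too. Analysing only late trials fails because habit lingers. Generally, a second influence can survive a plausible correction.

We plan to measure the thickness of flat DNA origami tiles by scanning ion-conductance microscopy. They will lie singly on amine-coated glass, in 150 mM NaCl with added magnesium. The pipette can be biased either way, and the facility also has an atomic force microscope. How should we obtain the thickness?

Tile and support differ in another property that feeds the reading, and such differences masquerade as the thing measured.

- The exploration score corresponds to apparent height.
- Habit corresponds to charge, negative on DNA and positive on amines, which changes the pipette's standoff.
- Keeping late trials corresponds to averaging opposite biases.

Judging from lipid bilayers, suspect that the more strongly charged surface will average too low. Without knowing which that is, you could wrongly call the tiles either flattened or swollen.

Averaging fails because standoff is largest near zero charge and declines for both signs. Subtract aligned scans at +100 and −100 mV to map charge contrast, to which the difference should be nearly proportional. For thickness, these single tiles offer no step between identically charged surfaces, so use atomic force microscopy at about 100 pN in the same buffer.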